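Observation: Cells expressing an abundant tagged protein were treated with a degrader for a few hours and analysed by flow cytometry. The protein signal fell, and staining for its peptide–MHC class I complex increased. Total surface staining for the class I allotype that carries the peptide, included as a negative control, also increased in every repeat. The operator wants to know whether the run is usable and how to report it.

Likely cause: This pattern can arise when a burst of degradation supplies peptides to class I molecules that would otherwise fail to reach the surface or remain stable. One strong epitope can then add to its allotype's total, making that total an unsuitable negative control.

Action: Keep the run. Repeat degrader and vehicle treatments in expressing, parental and untagged-antigen cells, using allotype-specific antibodies and including an allotype that cannot bind the epitope. Sample from 30 minutes to a day, since presentation can peak near two hours.

A rise confined to the presenting allotype in cells with degradable antigen supports increased peptide supply. A rise in parental cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider other epitopes or consequences of losing the protein.

Reporting: Subtract stained antigen-free background from the complex signal and calculate 100 × (1 − untreated/treated) as the degrader-dependent percentage. List totals separately, because dividing by a rising total understates induction.

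Peptide limitation is inferred from one macrophage line, so rely on these controls to judge your own cells.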